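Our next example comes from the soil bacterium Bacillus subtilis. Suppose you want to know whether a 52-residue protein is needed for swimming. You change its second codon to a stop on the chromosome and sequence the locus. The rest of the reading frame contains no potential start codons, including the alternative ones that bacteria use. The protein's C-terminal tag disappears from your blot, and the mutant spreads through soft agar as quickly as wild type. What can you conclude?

You can conclude that swimming does not require this protein under these conditions. Nonsense alleles become troublesome when the ribosome makes a stretch of protein first, perhaps twenty residues. Such a peptide may work on its own yet fail once tagged, so you must compare the untagged allele with one that yields no peptide. But look at where our stop sits. Translation ends at codon 2, and there is nowhere downstream to restart. This strain is already the null you would have built, so take its normal swimming at face value.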